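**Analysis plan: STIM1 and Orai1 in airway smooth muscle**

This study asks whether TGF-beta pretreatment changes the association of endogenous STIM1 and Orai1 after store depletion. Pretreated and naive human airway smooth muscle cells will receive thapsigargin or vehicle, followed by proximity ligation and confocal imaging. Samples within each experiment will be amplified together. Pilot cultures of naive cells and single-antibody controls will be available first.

We will record spot count, integrated intensity and mean spot area (total positive area divided by count) per cell, using one threshold per experiment and leaving large spots unsplit. Counts alone could miss the response, because clustering can enlarge spots without adding any. Since laboratories differ on this for untested reasons, our pilot will determine the primary endpoint. It will be the measure that most reproducibly distinguishes thapsigargin from vehicle in naive cells. We will lock that choice before analysing pretreated cultures and report the other two measures alongside it.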